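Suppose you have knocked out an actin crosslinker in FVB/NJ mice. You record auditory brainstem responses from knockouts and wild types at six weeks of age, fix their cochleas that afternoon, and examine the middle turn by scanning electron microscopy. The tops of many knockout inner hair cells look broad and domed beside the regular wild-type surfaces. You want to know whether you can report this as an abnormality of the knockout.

Before answering, ask what else could make that surface bulge. In healthy FVB/NJ mice, the inner hair cell cuticular plate can enlarge and grow a small knob by about four months, even with good hearing. That observation rests on one colony, but it matters because a surface picture can make such a plate look diseased. With mice that old, you would need equally old controls and a look inside the plate.

Now, how old were ours? Both groups were six weeks old, when normal plates still look regular. Age cannot explain the domes, so the ordinary young adult standard is the right one.

Go ahead and score. Code the images to hide genotype, and keep cochlear position and viewing angle the same. For each mouse, divide the cells with swollen apices by the cells examined, and make a separate count for fused or disarrayed bundles. If swelling is consistently more frequent in the knockouts, report it as a surface abnormality. You need no sections to rule out aging.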